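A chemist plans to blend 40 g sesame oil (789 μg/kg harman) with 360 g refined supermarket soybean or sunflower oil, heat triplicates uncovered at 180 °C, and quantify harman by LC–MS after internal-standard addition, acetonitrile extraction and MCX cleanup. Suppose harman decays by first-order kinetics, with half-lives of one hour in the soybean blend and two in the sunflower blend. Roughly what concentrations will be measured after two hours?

The sesame oil supplies 0.040 kg × 789 μg/kg, or about 31.6 μg of harman. Spread through 400 g of blend, that gives a starting concentration of 78.9 μg/kg, provided the base oil adds none.

That proviso deserves a look, because the base oil makes up 90% of each blend and any harman in it would shift the starting level. However, harman in seed oils comes mainly from roasting, and refining, particularly bleaching and deodorising, tends to remove such compounds. I would expect refined soybean and sunflower oils to carry only traces, roughly a few μg/kg at most. Even 2 μg/kg would add just 1.8 μg/kg initially, leaving an extra 0.45 μg/kg in the soybean blend or 0.9 μg/kg in the sunflower blend after heating. To erase the difference between blends, the soybean oil would need nearly 90 μg/kg, which is implausible for a refined product. Any norharman has a different mass and would not be counted as harman. An unheated sample of each blend will confirm the baseline.

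The other thing I would consider is whether oxidation of the oils changes extraction recovery or ion suppression, making the loss look larger in one blend. The internal standard goes in before extraction, and MCX retains basic harman while neutral lipid products wash away. With a well-matched standard, the remaining bias should be far smaller than the twofold difference expected here.

Two hours at temperature is two half-lives in the soybean blend and one in the sunflower blend. You should therefore measure about 20 μg/kg in the soybean blend and about 39 μg/kg in the sunflower blend, corresponding to losses of 75% and 50%.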